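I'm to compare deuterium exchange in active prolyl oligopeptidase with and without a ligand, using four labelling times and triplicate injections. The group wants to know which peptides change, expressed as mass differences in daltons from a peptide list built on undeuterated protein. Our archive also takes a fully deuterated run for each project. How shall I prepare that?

Full deuteration means hours of incubation, and an enzyme left with potential substrate may keep consuming it. This one can cut itself even in strong guanidine, although it prefers short peptides. If I needed percent uptake, I'd make an inhibited control to preserve proline- and alanine-containing peptides, and an uninhibited one for the catalytic peptide.

But those losses matter only if the control enters my calculation. I'm subtracting one state from another under identical handling, so it never does.

I'll use the ordinary single tube, with reductant and 6 M deuterated guanidine for three hours at 25 °C, and report the differences as uncorrected uptake.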